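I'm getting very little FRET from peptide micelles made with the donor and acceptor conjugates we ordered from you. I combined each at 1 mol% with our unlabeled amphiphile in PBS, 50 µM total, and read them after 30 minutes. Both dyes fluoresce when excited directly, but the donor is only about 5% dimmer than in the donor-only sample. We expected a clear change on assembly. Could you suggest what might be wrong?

The likeliest cause is that the donor and acceptor are sitting in different assemblies. If you combined separate aqueous stocks, each conjugate may already have aggregated, and exchange between peptide micelles can take hours to days.

Try mixing all three components in a solvent that fully dissolves them, such as HFIP. Dry to a film, rehydrate in PBS, warm to 50 to 60 °C for 30 minutes if the peptide tolerates it, and cool slowly. Prepare donor-only and acceptor-only controls identically.

If you already premixed this way, or it doesn't help, check these in order:

- There may be too little acceptor. At 1 mol%, a micelle of 50 molecules has about a 60% chance of containing none, and Förster radii are typically only 5 to 6 nm. Hold the donor at 0.5 mol% and try 1, 2, 5 and 10 mol% acceptor.
- You may be near or below the critical micelle concentration. Compare 50, 200 and 500 µM at fixed dye ratios, using a short path length to limit inner filter effects. If fractional quenching rises with concentration, work higher. A Nile Red series on the unlabeled amphiphile will locate the threshold.
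- The acceptor stock may be weaker than intended, since peptide weights include salt and water. Check both stocks by dye absorbance in a solvent that disperses them.

The quickest comparison is one plate containing your original preparation, a premixed version, a premix with 5 mol% acceptor, and a premix at 200 µM, each with matched controls. Record full emission spectra, because a 5% change is within pipetting error. Real FRET gives donor loss together with acceptor emission above the acceptor-only control, and both should reverse when you add excess SDS or Triton X-100.

If none of these gives a clear signal, send us the lot numbers, spectra and preparation details so we can look into the conjugates. Free dye would also fluoresce normally while giving little FRET, and analytical HPLC would reveal it.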